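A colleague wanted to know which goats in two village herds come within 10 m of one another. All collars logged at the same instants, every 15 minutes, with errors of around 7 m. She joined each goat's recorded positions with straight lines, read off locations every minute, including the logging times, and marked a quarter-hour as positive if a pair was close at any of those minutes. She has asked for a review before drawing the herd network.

The natural first move is to count positive windows per pair per day and use them as network weights, and here that is right.

Filling gaps can lower contact rates among herd-mates when each animal is fitted with a smoother that moves its track off the fixes. If those shifts are comparable to the contact distance, companions recorded together can end up apart for a whole window.

Her lines pass through every fix, the fixes are simultaneous, and her grid includes them. The distance between two goats at a logging time is therefore exactly the raw distance. Every observed contact survives, and the intervening minutes can only add positive windows. A search for erased contacts would find nothing.

She should go ahead, dividing each pair's positive quarter-hours by the days both goats were tracked. Her use of windows already avoids inflating rates merely by having more time steps. The report should carry the ordinary caveat that GPS error and bends in the real paths can produce missed or false encounters.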